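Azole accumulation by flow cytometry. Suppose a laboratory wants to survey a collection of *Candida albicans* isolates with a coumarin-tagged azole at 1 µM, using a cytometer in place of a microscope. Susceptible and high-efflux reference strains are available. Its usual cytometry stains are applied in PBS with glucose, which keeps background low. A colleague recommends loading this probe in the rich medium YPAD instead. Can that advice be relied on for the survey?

Load the cells in YPAD, and reserve PBS for washing and acquisition. At 1 µM, the probe gives no clear labeling of susceptible *C. albicans* in PBS, even with 2% glucose. Buffer loading therefore makes susceptible cells resemble high-efflux ones. In YPAD, susceptible cells label while high-efflux cells stay dark.

That contrast is dependable in imaging. It may reflect a need for growth and ergosterol synthesis, or perhaps an effect of the medium on how much probe is available. Since loading precedes detection, the benefit should carry over to cytometry, and a pilot will confirm it for the strains and instrument at hand.

1. Split growing cultures of both references into PBS, PBS with 2% glucose, and YPAD. Add 1 µM probe for two hours, wash, and read them at fixed settings alongside unstained cells, imaging a portion as a check. Choose the medium that labels the susceptible strain and separates the pair, favoring YPAD.
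2. For the survey in YPAD, dilute overnight cultures 1:50, shake for two hours at 30 °C, and add probe directly.
3. Use the lowest dose that labels clearly, beginning at 1 µM. At 10 µM, staining appears within an hour but saturates by two.
4. Stagger additions so that every sample loads for two hours. In susceptible cells, signal from the more potent enantiomer climbs steeply after about 150 minutes, so a queue at the instrument can distort comparisons.
5. Wash in PBS and acquire promptly, using the same gates and gains throughout.
6. Include susceptible *C. albicans* in every run, and interpret dim isolates only when it labels.
7. Determine minimum inhibitory concentrations separately, since brightness does not track them across strains even in YPAD.

Once the pilot separates the references in YPAD, adopt that medium for the whole collection and report the results as probe accumulation.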